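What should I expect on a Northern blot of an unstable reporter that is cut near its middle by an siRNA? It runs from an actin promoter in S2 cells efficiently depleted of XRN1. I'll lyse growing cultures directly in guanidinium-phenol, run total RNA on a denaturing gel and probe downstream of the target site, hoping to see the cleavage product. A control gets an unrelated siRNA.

Best answer: Breakage during extraction is the familiar concern, but direct lysis in guanidinium inactivates RNases promptly.

Your design does resemble a troublesome one, in which an intermediate is sought while its precursor is continually topped up. In cells with normal enzymes, new transcripts overshadow ribosome-bound decay fragments, and a brief transcription block before emetine helps to reveal them. That difficulty depends on fragments being removed quickly, though. You have depleted XRN1, the exonuclease that clears the downstream product of siRNA cleavage. Under those conditions the product is well known to accumulate, and ongoing transcription supplies more of it.

Expect some full-length reporter plus a distinct shorter band, matching the distance from the cut to the end of the poly(A) tail. That band should be missing from the control. Harvest the growing cultures just as you intended.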